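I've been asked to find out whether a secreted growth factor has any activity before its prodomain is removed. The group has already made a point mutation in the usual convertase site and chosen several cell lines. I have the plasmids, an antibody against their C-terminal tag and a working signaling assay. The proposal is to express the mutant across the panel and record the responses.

Before interpreting any response, I need to know what each line actually secretes. A mutant can stay intact in one host and be cut elsewhere in another. GDF15 R193A holds up in SW480 yet gives mature-sized protein in Caco-2, perhaps through an untested motif at residues 209–212. How often other proteins do this is unknown, so I'll check mine.

I'll list all positions where two residues separate two arginines, including those in the mature region. Using 0.11 kDa per residue, plus tags and glycans, I'll predict the tagged products. A nearby cut could mimic normal maturation.

Most importantly, every line gets empty vector, wild type and mutant, ideally beside a host where the mutation is known to work. I'll blot the medium, because lysates can hide processing. My measure is mature signal over mature plus precursor, compared within each line, although matrix retention of precursor may exaggerate it.

Persistent cleavage calls for separate convertase and metalloproteinase inhibitor tests, followed by N-terminal identification or a double mutant checked for secretion. I'll claim precursor activity only where mature protein is negligible, and replace the line or construct elsewhere.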